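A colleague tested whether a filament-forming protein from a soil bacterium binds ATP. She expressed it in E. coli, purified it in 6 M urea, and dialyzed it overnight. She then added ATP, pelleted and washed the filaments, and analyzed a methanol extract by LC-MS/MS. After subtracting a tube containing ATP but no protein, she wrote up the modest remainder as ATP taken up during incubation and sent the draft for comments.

Extract filaments from that batch that never received ATP, processing them identically alongside plain buffer. Host ATP and ADP can persist through urea and dialysis, and a protein-free tube misses them, so the draft may overstate uptake.

For each nucleotide, subtract buffer from the untreated filaments and divide by their recovered monomer, in moles. Subtract this baseline from the original per-monomer occupancy, and report all three values. Claim uptake only beyond replicate uncertainty. Retention is sparsely documented and probably slight, but it could explain a modest signal, so check each preparation.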